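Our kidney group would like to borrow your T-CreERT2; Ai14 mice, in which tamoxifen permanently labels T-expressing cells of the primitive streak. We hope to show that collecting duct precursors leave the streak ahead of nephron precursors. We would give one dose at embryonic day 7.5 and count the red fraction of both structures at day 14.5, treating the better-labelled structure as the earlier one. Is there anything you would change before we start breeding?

I would test that reading before relying on it. In the hearts of these mice, dosing at day 6 plus 8 hours labels about a third of the muscle made by the first-departing, ventricular progenitors, and most of the later-derived atrial and outflow muscle. It remains an open question whether kidney behaves similarly. If it does, your better-labelled structure could be the later one.

Give your day 7.5 dose to two or three pregnant females and vehicle to one more. At day 14.5, measure the labelled fraction in collecting ducts and nephrons. Deal with any label in the vehicle litter first, as it signals leaky recombination. If label is confined to the ducts, your proposed early tissue, keep your protocol.

If nephrons are red as well, the first thing to try is a set of separate litters, each dosed later than the last, starting from day 7.5. Use two-hour matings and stage companion litters at dosing. Cells that have already switched T off should escape labelling, so base your order on which structure loses label first.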